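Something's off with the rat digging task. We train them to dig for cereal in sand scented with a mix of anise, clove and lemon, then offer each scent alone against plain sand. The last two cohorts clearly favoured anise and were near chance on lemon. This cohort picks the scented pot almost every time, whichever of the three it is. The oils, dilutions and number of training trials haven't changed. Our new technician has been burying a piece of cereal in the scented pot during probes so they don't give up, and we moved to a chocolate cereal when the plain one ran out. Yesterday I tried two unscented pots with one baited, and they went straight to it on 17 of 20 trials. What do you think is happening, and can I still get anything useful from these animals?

The rats are very probably smelling the buried chocolate cereal. Your 17 of 20 with unscented pots is well above chance, so the baited probes can't tell you what they learned about the scents. The animals may still be useful, and I'd proceed like this.

1. Stop baiting probes. Use fresh sand and pots that have never held food, handled identically, with sides balanced and the scorer blind.
2. Mix finely crushed cereal into all sand, then repeat your unscented test. They should fall to chance. If not, bury deeper, return to plain cereal and check for marks left by baiting.
3. Test the full mixture against plain sand, both unbaited. If they fail, they may have followed chocolate throughout, so retrain with masking to about 80% correct on two consecutive days.
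4. Probe each scent two or three times in balanced order, scoring first dig and digging time. To keep them working, put three or four rewarded mixture trials between probes, sometimes dropping in the reward only after a correct dig.

The catch is that each scent has now been rewarded alone, so equal preferences could persist through real learning. Report this cohort separately and use naive rats to replicate the anise bias. These ones could also tackle the same question with three new odours.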